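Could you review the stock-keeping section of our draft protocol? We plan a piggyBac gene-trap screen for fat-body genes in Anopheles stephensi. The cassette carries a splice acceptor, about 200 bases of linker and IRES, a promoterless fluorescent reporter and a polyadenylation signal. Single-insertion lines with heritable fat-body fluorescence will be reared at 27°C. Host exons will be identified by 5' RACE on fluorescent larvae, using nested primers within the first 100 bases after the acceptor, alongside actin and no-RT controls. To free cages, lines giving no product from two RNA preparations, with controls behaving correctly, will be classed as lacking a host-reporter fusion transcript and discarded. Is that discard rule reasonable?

The rule is sound only if a fusion transcript capable of producing fluorescence would reliably give a RACE product. Degraded RNA and general reverse transcription failure are largely covered by the actin control, while the no-RT control addresses products arising from DNA. Dilution in whole larvae is unlikely to be decisive, since the fat body is substantial, the sampled animals are fluorescent and nested PCR is sensitive.

The remaining assumption is that the mature transcript contains the primer sites. These all lie within 100 bases of the intended acceptor, upstream of the reporter. If a host exon instead splices to a cryptic acceptor farther along the linker or IRES, those sites are removed with the intron while the reporter coding sequence survives. Such a transcript could still be translated, either as an in-frame fusion or from the reporter's own start codon following a noncoding host exon. Neither route requires an intact IRES, so selection for fluorescence would retain these lines.

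Whether this cassette actually splices that way in mosquitoes is unknown, but the proposed controls cannot reveal it. Actin would amplify, the no-RT reaction would stay blank, and both preparations would fail for the same reason. Meanwhile, heritable fat-body fluorescence from a single promoterless insertion is positive evidence that the reporter is being transcribed, quite plausibly from a host gene. Its coding sequence is the one part of the cassette that must be in that RNA, which makes it the safer place to prime.

As written, the rule risks irreversibly discarding genuine gene traps. Negative lines should be kept until 5' RACE has been repeated with reverse transcription and nested primers directed at the reporter coding sequence.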